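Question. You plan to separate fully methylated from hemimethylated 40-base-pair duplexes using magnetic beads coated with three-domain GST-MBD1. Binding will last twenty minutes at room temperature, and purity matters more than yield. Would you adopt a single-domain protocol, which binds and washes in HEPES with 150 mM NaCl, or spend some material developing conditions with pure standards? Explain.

Model answer. A method designed for one binding site is being transferred to a cluster of them. Clustered sites can retain a molecule through many weak charge contacts, with little regard for its identity. These beads might therefore keep hemimethylated DNA, and excellent recovery would conceal poor purification.

I would develop conditions. In polarization assays, tandem MBD1 can show essentially no methylation preference at 150 mM NaCl, probably because of nonspecific electrostatics, while 400 mM with 1.5 µM protein distinguishes these two states. The evidence across laboratories is mixed, and solution values may not transfer to beads, so a direct check is needed.

Bind and wash each standard separately at 150, 300, 400 and 500 mM NaCl. Try larger amounts of beads too, since salt weakens binding. Measure the retained DNA, and select conditions that keep a useful amount of fully methylated duplex while releasing the hemimethylated one.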